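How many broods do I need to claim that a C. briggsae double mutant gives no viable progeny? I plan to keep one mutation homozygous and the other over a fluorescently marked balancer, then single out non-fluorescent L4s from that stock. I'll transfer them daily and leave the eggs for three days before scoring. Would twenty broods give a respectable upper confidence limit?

**Best answer:** Slow hatching won't fool you, given a three-day wait.

Your confidence limit, though, assumes that how the animals were obtained is irrelevant. When every replicate has the same origin, statistics describe only animals of that origin, and a shared bias never shows up as scatter. Your twenty mothers all descend from one balanced stock, so you could put a very tight limit on an exaggerated lethality.

I don't know that your balancer does this, but there is a precedent in C. elegans, where the parents' balancer can affect results from homozygotes that haven't inherited it. Both mus-81; him-6 and slx-1; him-6 give zero viability via him-6/nT1, against about 15–20% with hT2 over chromosome I, the preferred route. The cause is unknown.

Divide your broods between two routes. Build the second with a different balancer, ideally over the other locus, or genotype offspring of unbalanced heterozygotes. Calculate a limit for each separately, and attribute complete lethality to the genotype only if both give nothing.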